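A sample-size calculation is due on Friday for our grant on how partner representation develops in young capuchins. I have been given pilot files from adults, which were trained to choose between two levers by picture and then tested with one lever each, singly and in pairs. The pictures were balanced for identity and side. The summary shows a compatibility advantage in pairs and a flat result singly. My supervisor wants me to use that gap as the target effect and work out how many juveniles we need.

A quick calculation could power the grant to detect an artifact and leave it far too small for any real social effect. The adults were only taught to choose, so they may have pressed their single lever at every picture. Both compatibility levels would then sit at 50%, and the flat baseline could inflate the gap.

Before simulating anything, I will extract each adult's press rates for go and no-go pictures in each condition. If go rates are clearly higher, the pilot is usable. If both are close to one, I cannot take an effect size from it.

We would then need a new pilot. We would reward pressing and refraining appropriately with centred pictures, lengthen the pause gradually, and require eight of ten correct before each session. Both conditions would be rerun, with no-go presses monitored, and I would simulate from the new interaction.

The gap might close entirely, since monkeys that withhold can show the advantage by themselves. Support for this is limited and inconsistent, so we must measure it here. For Friday, I would give sample sizes across smaller gaps and budget for training the juveniles to withhold.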